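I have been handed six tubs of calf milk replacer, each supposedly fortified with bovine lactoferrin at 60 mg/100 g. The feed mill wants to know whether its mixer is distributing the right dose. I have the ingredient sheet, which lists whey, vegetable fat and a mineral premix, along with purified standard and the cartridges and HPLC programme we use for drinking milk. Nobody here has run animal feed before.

First I must spike this powder before extraction and see how much comes back. Recovery (%) is 100 × (spiked result − unspiked result) / amount added. The feed could retain lactoferrin, and its calcium could inhibit capture on heparin. My external calibration would reveal neither, and I might wrongly blame the mixer.

I'll begin with two pooled extractions in warm 0.2 M phosphate at pH 8, which is often enough. Still, labs disagree widely on partially hydrolysed formula for untested reasons, so I can't borrow anyone's recovery figure.

Below about 90%, I'll make fresh phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20, adjusted last to pH 6.0. Heparin binding tolerates that much urea. All four go in because they work best together, and the pH matters because their recovery declines towards 8. With under 100 mg/100 g expected, I'll allow two or three extractions.

That recipe rests on one lab's dairy work, so I'll confirm that standards bind and repeat my spikes before answering the mill.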